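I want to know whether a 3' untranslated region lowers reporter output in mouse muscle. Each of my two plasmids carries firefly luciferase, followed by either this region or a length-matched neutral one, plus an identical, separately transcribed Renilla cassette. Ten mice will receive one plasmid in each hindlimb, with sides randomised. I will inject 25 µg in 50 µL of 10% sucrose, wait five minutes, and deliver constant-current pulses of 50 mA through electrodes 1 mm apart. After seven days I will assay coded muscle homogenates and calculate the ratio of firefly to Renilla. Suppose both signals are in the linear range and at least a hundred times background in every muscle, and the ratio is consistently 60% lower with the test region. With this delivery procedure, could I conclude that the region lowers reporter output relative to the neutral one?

Your pulses will not deliver the same amount of DNA to every muscle. With electrodes only 1 mm apart, they may reach just part of the injected volume, and small differences in placement could change expression severalfold. But every plasmid that enters a fibre brings both luciferase genes, so uptake largely cancels in the ratio. Poor delivery would matter if it left you dividing one nearly background reading by another, and your strong, linear signals exclude that.

Injury deserves more thought. Sucrose conducts poorly, so holding 50 mA can require a higher voltage than it would in saline, and some fibres may be damaged and still regenerating on day seven. Could that manufacture your difference? Both legs get the same solution, wait and pulses, and randomising sides keeps any handedness in your technique from following one plasmid. Both also make the same two proteins, so damage that favoured the survival of one enzyme would shift both ratios alike.

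Regeneration could change the microRNAs and RNA-binding proteins that act on your region. In that case, the reduction might be larger or smaller in undisturbed muscle. It would still be caused by the sequence, though, so this limits how widely you can apply the figure of 60% without undermining the comparison.

The ratio could also fall because Renilla rose. That would require a two-and-a-half-fold increase from an identical, separately transcribed cassette whose message does not contain your region, which is much less plausible than an effect on the message that does. Length matching removes plasmid size as an explanation, and coding keeps expectations out of the assay.

So yes, a consistent reduction of that size across ten mice would let you conclude, with good confidence, that the region lowers reporter output relative to the neutral one in electroporated muscle at seven days. It would not tell you whether RNA processing, stability or translation is responsible, but your question does not require that. Go ahead with the delivery procedure as it stands.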